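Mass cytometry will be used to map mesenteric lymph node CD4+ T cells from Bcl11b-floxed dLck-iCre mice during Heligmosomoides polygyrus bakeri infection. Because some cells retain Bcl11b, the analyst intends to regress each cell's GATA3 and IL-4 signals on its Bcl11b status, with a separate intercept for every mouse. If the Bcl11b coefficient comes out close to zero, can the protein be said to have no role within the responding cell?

Start with what generates the coefficient. For one mouse, the model is signal = a + bX, where X is 1 for deleted cells and 0 for cells that escaped deletion. Thus a is the escaper mean, and b is the deleted mean minus the escaper mean.

Now lower both means by the same amount. The intercept absorbs the entire fall and b stays unchanged, however many cells are acquired.

Such a shared fall occurs in these nodes during this infection. Escapers lose GATA3 and IL-4 much as deleted cells do, although mutant cells are intrinsically defective. The model therefore needs references of independent origin.

First add separate, identically infected control mice, preferably Cre-only, and compare their per-mouse means with the escaper means. Lower escaper values mean that a zero b cannot dismiss an intrinsic role.

Then let X denote donor origin in mixed marrow chimeras. Give lethally irradiated CD45.1 mice equal amounts of CD45.2 mutant and CD45.1/CD45.2 Cre-negative floxed marrow, allowing eight weeks or more before challenge. Remove host events and calculate GATA3+ IL-4+ frequencies within each donor's CD4+ T cells. A mutant shortfall against responding controls now identifies an intrinsic defect, so base the claim on this paired difference.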